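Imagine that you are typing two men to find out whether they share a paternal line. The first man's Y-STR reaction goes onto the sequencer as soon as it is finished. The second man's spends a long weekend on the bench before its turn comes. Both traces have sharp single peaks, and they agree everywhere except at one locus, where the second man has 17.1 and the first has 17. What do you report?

The length of a PCR product can keep changing after cycling ends. Taq normally adds one untemplated A, giving the peak we call N. In an unquenched tube it can add another base, converting N to N+1. At a susceptible locus, a few days on the bench can complete that conversion, so a clean peak proves nothing. Refrigeration merely slows it.

So report nothing yet. Reamplify the second man's DNA and size some immediately. As the remainder leaves the cycler, freeze it at −20°C, mix it with three volumes of formamide, or bring it to about 3 mM EDTA. If the fresh peak is 17, trust that call. If it is still 17.1, storage does not explain it.

Why not simply heat the old product in formamide and reinject? Because denaturing DNA cannot take a base off. Nor should you add enzyme or extension time, since both favor the second addition. Some kits seem unaffected and the evidence is narrow, so check yours by storing treated and untreated portions over a similar weekend.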